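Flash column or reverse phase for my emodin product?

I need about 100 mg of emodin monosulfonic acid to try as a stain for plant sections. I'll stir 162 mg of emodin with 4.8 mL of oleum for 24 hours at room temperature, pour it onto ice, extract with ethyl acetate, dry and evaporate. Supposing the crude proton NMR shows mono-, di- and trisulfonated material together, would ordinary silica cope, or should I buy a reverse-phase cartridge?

Best answer: Silica will do, because that mixture is temporary. When the worked-up crude from emodin and oleum is stirred in acetonitrile/hexane at room temperature, the di- and trisulfonated compounds lose their extra sulfonic acid groups in about three hours. One monosulfonic acid remains. A separation designed around your first spectrum would remove material that is about to become product.

Keep that spectrum for comparison, start the stir, and take new spectra at one and three hours. Look for the aromatic region to simplify to three protons from a single compound. If the extra signals have shrunk but are still there, keep following them, and if plain emodin starts to appear, stop. Stick with acetonitrile/hexane, since complete conversion isn't established in other solvents.

Expect roughly a three-quarters yield, or around 160 mg on your scale. Confirm the product by its [M−H]⁻ peak, calculated at m/z 349.0024, and assign its structure by carbon and two-dimensional NMR. Skip the cartridge, give the crude its three hours, and then run silica with 10:1 ethyl acetate/ethanol.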